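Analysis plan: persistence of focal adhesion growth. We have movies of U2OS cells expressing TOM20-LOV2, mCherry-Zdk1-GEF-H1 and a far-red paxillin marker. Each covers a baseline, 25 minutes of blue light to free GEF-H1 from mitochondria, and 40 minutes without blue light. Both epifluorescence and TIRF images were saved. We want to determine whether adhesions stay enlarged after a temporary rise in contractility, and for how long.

Restrict the persistence analysis to cells in which GEF-H1 demonstrably returns to mitochondria. Although LOV2 resets within tens of seconds, plain TOM20-LOV2 tends to aggregate and can recapture this cargo poorly after a normal release. Adhesions could therefore stay large simply because stimulation continues.

For each cell, take the minimum mCherry epifluorescence in a region clear of the nucleus and dense mitochondria. Correct for bleaching and calculate R = (F_lit − F_end)/(F_lit − F_base), using the baseline, full-release and final values. Before examining paxillin, set an inclusion cutoff close to 1, confirm mitochondrial relocalization and note aggregates. Measure adhesion persistence relative to each included cell's cargo decline, and report the number excluded.

If few cells qualify, these movies cannot establish memory. Repeat with moxBFP, flanked by coiled-coil linkers, between TOM20 and LOV2, imaging that tag last because its excitation releases cargo. Record at least double the required cells, since roughly half may still fail. The redesign's benefit has not been quantified, so pilot it with the full 25-minute exposure.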